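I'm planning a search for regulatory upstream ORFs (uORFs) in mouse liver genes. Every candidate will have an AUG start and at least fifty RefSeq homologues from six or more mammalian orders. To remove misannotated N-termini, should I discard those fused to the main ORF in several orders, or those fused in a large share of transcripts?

Sparse sampling would normally be the concern, but fifty homologues is ample for this screen.

What matters is that your first option makes mere occurrence disqualifying. Filters with so little tolerance consistently remove real cases that depart from the expected form. In proteomics, capping uncut sites at two hides the long, perfectly real peptides left by a quick digest.

Your equivalents would be regulators with occasional fused isoforms. If mice have such regulators, you could miss them and mislabel them as protein fragments.

Take the second option. Among flowering plants, a proven regulator can be fused in around a quarter of transcripts, across distant orders, so spread alone doesn't diagnose misannotation. Mammals may be similar, which you can check by scoring established mammalian regulatory uORFs. Place your cutoff above their fused fractions instead of simply borrowing the plant value of 0.3. Regard candidates just below it as open questions, and test native against frameshifted leaders.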